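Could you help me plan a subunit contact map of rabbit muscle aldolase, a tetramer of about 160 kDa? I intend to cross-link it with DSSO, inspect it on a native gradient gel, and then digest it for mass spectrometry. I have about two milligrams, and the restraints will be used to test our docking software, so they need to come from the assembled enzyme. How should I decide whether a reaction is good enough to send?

Base that decision on how much tetramer you can recover by size-exclusion chromatography (SEC). Smaller bands on the gel are not enough to condemn a reaction.

Native human alpha-2-macroglobulin shows why. After DSSO treatment it partly splits into dimers on pore-limited native gels, yet elutes from SEC as a tetramer. Whether aldolase does anything similar is not established, so treat this as something to check for.

1. Put the enzyme into an amine-free buffer and divide it. One portion gets DSSO, and the other gets the same volume of solvent.
2. Try a small reaction first. The macroglobulin conditions are 0.42 µM complex and 420 µM DSSO for one hour at room temperature, followed by a quench with 50 mM Tris-HCl. Your enzyme may need a different dose.
3. Run your gel, but keep both samples whatever it shows.
4. Choose a resin that separates 160 kDa from both 80 and 320 kDa, such as Superdex 200. Equilibrate it in 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4.
5. Load treated and control enzyme at matched concentrations. This is the comparison that counts, because dilution alone can change how much of a complex stays assembled.
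6. If both elute at the tetramer position, collect the treated peak without its shoulders. If you see tailing or extra species, keep only well-resolved tetramer fractions. Take larger species seriously and exclude them.
7. If the control also dissociates, fix the preparation or column conditions before judging the reaction. If only the treated tetramer is mostly lost, try less DSSO.

These runs tell you whether intact enzyme is recoverable. They cannot explain a gel pattern, and the extra purification has not been shown to improve the final data. Reject a batch when the control holds together but too little treated tetramer comes back. Otherwise, digest the recovered tetramer, even if it still gives smaller gel bands.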